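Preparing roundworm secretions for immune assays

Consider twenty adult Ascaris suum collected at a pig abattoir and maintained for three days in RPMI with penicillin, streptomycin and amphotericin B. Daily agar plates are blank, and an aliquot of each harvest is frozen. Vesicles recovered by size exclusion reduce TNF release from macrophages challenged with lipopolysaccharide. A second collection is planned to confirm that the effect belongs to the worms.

The second collection needs ciprofloxacin from the first wash onward, together with daily mycoplasma testing. Mycoplasma can survive the three customary drugs, escape plating and endotoxin assays, and elute with vesicles. Because it stimulates TLR2, it may alter the response being measured.

Prepare 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Bathe the worms at 37 °C four times for 15 minutes and three times for an hour, always in fresh solution. Transfer them to serum-free RPMI with each concentration halved, and replenish all four drugs at every daily change. Finish by day three, before the worms decline.

Screen each harvest by mycoplasma PCR or enzymatic luminescence as well as on agar, and exclude any that fails either test. The first collection's mycoplasma status remains unknown until its frozen aliquots have been examined by PCR.

Support for this regimen comes from a single laboratory, and its effects on vesicles are unsettled. Parallel flasks lacking ciprofloxacin, also screened, provide a check.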